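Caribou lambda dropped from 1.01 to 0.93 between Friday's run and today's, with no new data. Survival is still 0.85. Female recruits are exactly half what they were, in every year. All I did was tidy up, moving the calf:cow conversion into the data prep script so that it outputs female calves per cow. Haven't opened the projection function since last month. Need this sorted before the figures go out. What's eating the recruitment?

You're almost certainly halving for sex ratio twice. The prep script now outputs female calves per cow, and the untouched projection function probably still multiplies by 0.5. Your numbers fit exactly: 0.85 plus 0.16 gives Friday's 1.01, and 0.85 plus 0.08 gives today's 0.93.

To confirm it, print one year's raw calf:cow ratio beside the value passed to the function.

- If the input is half the raw ratio, the prep is right and the second halving is downstream. Search the function and its helpers for 0.5, /2 or a sex ratio argument, including defaults, and remove that step.
- If the input is a quarter of the raw ratio, both halvings happen upstream. Look for the original conversion left behind after the move, or a prep script reading its own converted output.

Then rerun from the raw data in a clean session and check that lambda returns to 1.01 and recruits match Friday's in every year. If time runs short, restore Friday's scripts, check by hand that they halve once, and make the figures from those.

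Before changing the function, check whether other scripts still pass it total calves per cow, because their recruitment would double. Naming the variable female_calves_per_cow will help prevent a repeat. Regenerate everything exported since the tidy-up so that no 0.93 figure slips out.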